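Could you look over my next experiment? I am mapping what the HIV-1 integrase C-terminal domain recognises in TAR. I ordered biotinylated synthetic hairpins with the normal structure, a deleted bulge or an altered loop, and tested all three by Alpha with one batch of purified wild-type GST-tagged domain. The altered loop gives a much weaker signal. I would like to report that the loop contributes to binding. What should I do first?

A hasty result could mistake poor biotinylation or a misfolded hairpin for weaker recognition, so those are the things to check.

A deeper ambiguity arises when people mutate this integrase surface and blame a viral phenotype on RNA, because the same residues bind INI1/SMARCB1. Your protein is wild type throughout, and only the RNA changes in a purified reaction. You have no reason to add an INI1 assay.

Confirm the concentration, integrity and labelling of each RNA. Refold them identically and inspect them on a native gel for dimers or alternative forms. Repeat the titrations at about 100 mM NaCl, with GST alone as background. Below saturation, calculate (variant − background)/(normal TAR − background) across independent replicates.

Then compete labelled normal TAR with each unlabelled hairpin, including an unrelated stem-loop, and fit four-parameter curves. This comparison avoids differences in labelling, though its IC50 values are not affinities. If the loop variant folds properly but binds and competes poorly, go ahead and report that the loop contributes to binding.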